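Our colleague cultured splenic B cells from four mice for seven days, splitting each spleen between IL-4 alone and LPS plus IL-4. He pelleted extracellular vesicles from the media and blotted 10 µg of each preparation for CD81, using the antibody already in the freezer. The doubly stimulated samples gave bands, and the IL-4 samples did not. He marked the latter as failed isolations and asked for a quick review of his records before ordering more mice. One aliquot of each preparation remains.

Which tetraspanins a blot can find in mouse B-cell vesicles depends on how the cells were stimulated. At seven days, IL-4 alone yields reliably detectable CD9 without reliable CD81 or CD63. Strong CD81 comes with LPS, and strong CD63 with LPS plus IL-4. His blot is therefore just what successful isolations could produce. CD81 on the parent cells does not promise a CD81 band from their vesicles. He should withdraw the failure labels and retest both groups for CD9.

1. He should confirm that the media were cleared at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, then pelleted at 118,000 × g for 70 minutes.
2. He needs a matching pellet from cell-free medium, so that serum CD9 is not credited to the cells.
3. Before committing the last aliquots, he should test a mouse CD9 antibody on pilot material from both conditions. If the aliquots hold under 10 µg, the pilot should also establish the minimum load.
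4. He should run about 10 µg per sample in non-reducing SDS buffer, with the medium pellet and cell lysate, and verify loading by Ponceau.
5. After cutting near 50 kDa, he should probe the lower piece for CD9 at 22–27 kDa and the upper piece for calnexin at about 90 kDa.
6. A preparation qualifies if CD9 is clearly above the medium background and calnexin is undetectable in it but visible in the lysate. A missing CD9 band calls for a known positive sample before rejection.

His records should say that CD81 was "not detected", since low levels may be present. Support for the pattern is narrow and qualitative, and the CD63 part comes from reporter mice that may exaggerate it after activation. Spare pilot material would let him check all three markers himself.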